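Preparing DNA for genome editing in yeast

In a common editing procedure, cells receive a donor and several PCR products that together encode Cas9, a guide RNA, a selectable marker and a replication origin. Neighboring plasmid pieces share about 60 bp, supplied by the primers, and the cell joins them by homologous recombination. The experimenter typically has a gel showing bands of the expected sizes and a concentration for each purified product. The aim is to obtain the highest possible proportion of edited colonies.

The Cas9 piece is about 5 kb long, yet its assembly depends on the last 60 bp at either end. Products above 3–4 kb can have incomplete ends even when made by a very accurate polymerase. A lost overlap removes about 1% of the length and escapes both electrophoresis and absorbance measurements. Because the marker and origin can circularize without Cas9, the result is a healthy but unedited colony. This can cost more edits than point mutations do, so the ends should be verified before transformation.

1. Design primers of about 20 nucleotides to the outermost bases of every fragment's overlaps. The original tailed primers are unsuitable because they recreate missing ends.
2. Purify and dilute each fragment, then re-amplify it with its short primers. Include a reaction without template and, where available, one containing correctly assembled plasmid.
3. Compare the reactions. Amplification of the plasmid alone suggests incomplete fragment ends, whereas failure of both calls for troubleshooting. A positive result establishes only that some molecules are complete.
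4. Remake any failing fragment from its original template with a different polymerase, and repeat the test. PrimeSTAR GXL is a reasonable first candidate despite its higher stated error rate than Phusion. Try this before padding primers or splitting the cassette, and keep the original enzyme for fragments that pass.
5. Transform about 50 fmol of each verified plasmid fragment with 500–1000 ng of each donor.
6. Divide edited colonies by total colonies scored. In unedited colonies, amplify across every plasmid junction. Repeated absence of the junctions around one fragment identifies the piece to remake.
7. Sequence any plasmid intended for reuse.

Even with good fragments, roughly a fifth to a half of colonies may remain unedited, depending on the locus. The evidence for truncation is limited and indirect, so the test result should decide the enzyme. The check is unnecessary for a preassembled, verified plasmid and matters less when one easily screened clone is enough.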